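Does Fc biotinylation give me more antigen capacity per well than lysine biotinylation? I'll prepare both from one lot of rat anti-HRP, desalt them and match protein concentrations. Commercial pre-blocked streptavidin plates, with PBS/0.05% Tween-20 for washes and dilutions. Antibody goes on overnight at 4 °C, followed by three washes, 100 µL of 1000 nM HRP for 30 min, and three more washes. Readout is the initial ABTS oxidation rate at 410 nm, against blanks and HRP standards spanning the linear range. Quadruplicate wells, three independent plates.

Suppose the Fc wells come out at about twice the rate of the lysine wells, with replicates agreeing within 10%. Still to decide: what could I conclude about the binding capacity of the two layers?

I'll follow the HRP, starting with the layer that catches it. Antibody either anchors to streptavidin or washes away, and desalting should remove most of the free biotin that could compete. Matching solution concentrations doesn't guarantee equal amounts on the surface, but any such difference is a real part of capacity per well.

Next I add 100 pmol of HRP to a well that holds, very roughly, a picomole or less. Depletion is negligible, and 1000 nM should fill the accessible sites of any ordinary monoclonal. Could HRP, or unanchored antibody, stick elsewhere? With that excess a little might, but the plates are blocked, Tween is present throughout, and HRP isn't especially sticky. A background common to both layers would shrink the ratio. To create the twofold gap, sticking would have to favour the Fc wells and supply half their signal, which is implausible for the same antibody on the same plate. Making the blanks antibody-free wells that receive the full HRP dose would measure the HRP background directly.

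During the washes, free HRP leaves and some captured HRP dissociates. What remains turns ABTS into a soluble coloured product, and antibody binding could make it somewhat slower than the free standards. Both layers hold the same epitope with essentially the same binding site, though, so wash losses and activity changes should largely cancel in the ratio. Initial rates within the standard range then track the amount retained.

I would conclude that the Fc-biotinylated layer has about twice the functional HRP-binding capacity per well under these conditions, a gap well beyond the 10% scatter. I'd give absolute amounts as active HRP equivalents. The result doesn't say whether the gain comes from more antibody per well or more working sites per antibody, but the capacity comparison stands either way.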